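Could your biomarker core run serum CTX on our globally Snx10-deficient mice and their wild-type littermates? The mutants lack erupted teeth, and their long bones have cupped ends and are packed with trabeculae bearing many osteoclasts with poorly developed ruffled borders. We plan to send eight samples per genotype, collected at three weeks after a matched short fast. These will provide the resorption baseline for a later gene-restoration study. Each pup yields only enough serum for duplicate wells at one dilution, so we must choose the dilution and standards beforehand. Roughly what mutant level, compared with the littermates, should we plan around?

Unerupted teeth, crowded trabeculae and poor ruffled borders point to osteoclast-rich osteopetrosis, so my first instinct is to expect low CTX. But serum CTX reflects collagen breakdown across the whole skeleton. These pups have much more bone surface and many osteoclasts, so weak activity per cell need not mean a low total.

The cupped ends make me look further, because they suggest rickets on top of the osteopetrosis. Snx10 is also needed for normal gastric acid secretion, and this deficiency is global. Poor calcium absorption should raise parathyroid hormone, driving whatever resorptive capacity remains. Rickets also leaves abundant unmineralized collagen, which proteases can attack without the acid demineralization these osteoclasts do badly. Collagen fragments could therefore be plentiful even while mineralized bone is barely removed. I would be more comfortable predicting low CTX for an osteoclast-specific deletion.

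Could sampling distort the comparison? The matched fast largely handles acute feeding effects, and littermates control for age. However, three-week-old wild types already have high CTX from rapid growth, so running mutant serum concentrated in anticipation of a weak signal risks losing it above the top standard.

I would plan for mutant CTX at or above the littermate level, using roughly twofold as a working figure. I am moderately confident that it will not be strongly suppressed, and much less sure of the size of any rise. I would keep the full standard curve and use spare age-matched wild-type serum to choose a dilution that puts controls in its lower part, leaving about fourfold headroom. For the restoration study, I would anchor rescue to bone histology, since successful treatment might actually lower CTX.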